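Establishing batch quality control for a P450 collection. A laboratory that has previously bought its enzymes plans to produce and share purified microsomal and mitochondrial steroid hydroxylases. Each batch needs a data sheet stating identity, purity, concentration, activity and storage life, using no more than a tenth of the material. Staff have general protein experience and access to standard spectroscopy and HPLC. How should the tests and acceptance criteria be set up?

Use one common release panel, with activity limits specific to each enzyme. Run the remaining commercial enzyme alongside the first three to five batches, treat the limits below as provisional, and reserve one good batch as the reference.

1. Establish identity by sequencing the plasmid and confirming the expected gel mass and steroid product. Outsource peptide mass mapping once per construct, particularly for close relatives such as CYP11B1 and CYP11B2.

2. Assess purity with 2 µg on a Coomassie gel, accepting at least 90%. Report the Soret to A280 ratio and Soret position, which help reveal heme loss and residual ligand.

3. Measure concentration by duplicate reduced CO difference spectra, using 91 mM⁻¹ cm⁻¹ for A450 minus A490. Require agreement within 10% and less than 10% P420. Report nmol per mg protein too, for which the theoretical value is about 18 at 55 kDa and 10 is a reasonable minimum. Dithionite only partly reduces CYP11B1 and CYP11B2, even with substrate, which understates content and inflates turnover. For CYP11B1, add 5 mM Cymal-5 instead of substrate to the CO aliquot only, and confirm full conversion in absolute spectra. This needs testing for CYP11B2 and variants. If a ferric peak remains near 392 nm or P420 grows, quantify unreduced enzyme fully shifted to high spin with 400 µM 11-deoxycorticosterone, using 96 mM⁻¹ cm⁻¹ at 393 nm.

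4. Measure activity by HPLC in triplicate, with saturating substrate, under 20% conversion and a control without NADPH. Microsomal enzymes need P450 reductase, typically in two to fourfold excess, and lipid. For mitochondrial enzymes, start with P450, adrenodoxin and adrenodoxin reductase at 1:10:1. Progesterone suits CYP17A1 and CYP21A2, and 11-deoxycortisol suits CYP11B1. Accept 70 to 130% of the reference run that day.

5. Establish storage life at −80 °C by retesting at 1, 3, 6 and 12 months, requiring 80% of initial content and activity. Claim only the period tested, and include a refreeze and a mock dry ice shipment.

For a 50 nmol batch, allow about 1 nmol for release, 2 for stability and 2 for retained samples, assuming 100 µL microcuvettes. For much smaller batches, do the release tests and cite stability from a representative batch, labelled as such.

Each sheet should give results beside limits, plus construct modifications, buffer, concentration method and exact assay conditions. Record redox partner lots as well, because a deteriorating reductase can make every good P450 batch appear to fail.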